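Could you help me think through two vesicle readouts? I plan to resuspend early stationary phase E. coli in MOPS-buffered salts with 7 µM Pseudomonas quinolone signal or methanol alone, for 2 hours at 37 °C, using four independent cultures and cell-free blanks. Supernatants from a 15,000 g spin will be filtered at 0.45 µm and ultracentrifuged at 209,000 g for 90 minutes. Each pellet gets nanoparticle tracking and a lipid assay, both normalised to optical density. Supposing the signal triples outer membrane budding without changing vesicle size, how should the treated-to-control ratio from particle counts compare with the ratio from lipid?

Both readouts come from the same pellet, so membrane fragments from lysed cells would raise both and could pass for budding. For that to matter, the signal would have to break open appreciably more cells than methanol does. That is unlikely here. A concentration of 7 µM is low, the compound inserts into the outer leaflet and curves it without behaving like a detergent at this dose, and early stationary phase E. coli tolerate two hours in buffered salts well. Background lysis from handling is shared by both arms, and your blanks cover particles from the compound itself.

The two ratios should therefore agree, at about 3 each. Particle tracking counts vesicles, while the lipid assay reports their number multiplied by the lipid in each. With size unchanged, membrane area per vesicle is unchanged, so three times as many vesicles carry three times the lipid. Subtract the matching blanks, normalise to optical density and calculate both ratios within each culture. Lipid per particle should stay roughly constant, within the scatter of your four replicates.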